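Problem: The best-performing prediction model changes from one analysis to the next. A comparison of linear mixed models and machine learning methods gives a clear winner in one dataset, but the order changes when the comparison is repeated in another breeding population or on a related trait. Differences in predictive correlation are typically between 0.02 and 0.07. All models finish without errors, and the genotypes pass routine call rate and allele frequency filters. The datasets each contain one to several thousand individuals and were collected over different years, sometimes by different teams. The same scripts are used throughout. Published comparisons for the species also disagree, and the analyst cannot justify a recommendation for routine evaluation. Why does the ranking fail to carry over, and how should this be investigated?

The likeliest explanation is that many of the winners were never clearly better. With 1,000 validation individuals, a predictive correlation has a standard error near 0.03. Paired differences are more precise, but family structure adds uncertainty, and treating overlapping cross-validation folds as independent exaggerates significance.

Start by bootstrapping the paired differences from saved predictions, resampling whole families. If the intervals across datasets are compatible with one common difference, there may be no reversal to explain.

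If reversals remain, examine validation design and phenotype preparation. Identical scripts can reward different things, because random folds let models exploit close relatives and any year or team effects confounded with family. Adjust phenotypes consistently, train on earlier years to predict later ones, and give each method equal tuning effort within the training data. Subsample to a common training size as well. Rankings that then converge point to design differences.

Persistent reversals may reflect genetic architecture, since large loci favour variable selection or tree methods, while diffuse additive variation favours GBLUP. A random forest loses accuracy as the number of QTL rises while GBLUP barely changes, so the order can flip even between purely additive traits with few, noisy records. The crossover point is uncertain in real populations. Test this by comparing the variance explained by the top regions in each dataset, then adding the leading loci, identified in training data only, to GBLUP and seeing whether the gap closes.

For routine evaluation, recommend GBLUP as the stable, inexpensive default. Replace it for a particular trait only when a rival exceeds a margin agreed beforehand, perhaps 0.03, in at least two forward validations without added bias.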